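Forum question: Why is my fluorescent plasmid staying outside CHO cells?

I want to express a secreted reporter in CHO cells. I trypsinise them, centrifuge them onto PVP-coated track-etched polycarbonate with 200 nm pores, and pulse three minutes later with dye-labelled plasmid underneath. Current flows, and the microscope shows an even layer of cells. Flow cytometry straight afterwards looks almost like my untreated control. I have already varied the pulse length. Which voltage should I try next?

Best answer: Change the surface before touching the voltage. Spinning puts cells over the pores, but it does not guarantee a seal. They probably need to adhere within your three minutes, or current and plasmid escape through the gap beneath them.

Ask a cleanroom to deposit about 12 nm of alumina on your membranes by atomic layer deposition at 90 °C. Your pores will end up about 176 nm wide. Run coated and original membranes side by side with identical pulses and the same three-minute wait, then measure the label immediately. Leave spare cells on each surface for five hours, too. Clumping instead of individual spreading suggests poor attachment.

With INS-1 beta cells, you should expect very little delivery on bare, PVP-coated or even fibronectin-coated polycarbonate, and dramatically more on alumina. The evidence covers only that line, is thinnest for fibronectin, and supports sealing indirectly, so let your own pilot decide for CHO.

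Finally, reseed a known number and check expression and absolute counts at 48 hours against untreated and plasmid-free pulsed cells, because viability stains miss detached cells.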